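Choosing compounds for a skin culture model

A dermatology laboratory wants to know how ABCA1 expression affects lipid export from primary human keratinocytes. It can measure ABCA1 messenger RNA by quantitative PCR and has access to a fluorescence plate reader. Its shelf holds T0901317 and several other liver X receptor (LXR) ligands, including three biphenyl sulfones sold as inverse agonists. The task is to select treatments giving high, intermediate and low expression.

The direction of an LXR response depends on the coregulators a ligand brings to a particular promoter in a particular cell. Close analogues can favour different complexes, so sorting by label or scaffold can put an inducer in the low group. BE1218, for example, can partially activate an astrocytoma ABCA1 reporter, whereas its relatives GSK2033 and SR9238 suppress it. That assignment rests on limited tumour-line evidence and conflicts with earlier reports. Keratinocytes need their own classification, and the first two steps matter most.

1. Run concentration-response curves in the intended cells and medium, alongside vehicle and T0901317. Start at or below 1 µM. If you add a nanoluciferase reporter, note that SR9238, XL041 and XL652 can activate it spuriously above that level.
2. From linear expression values, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Plateaus near 100 indicate full agonists, lower positive plateaus partial agonists, and negative values suppressors. Form groups at the working concentration, leaving differences within replicate error unranked.
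3. Seek support by measuring recruitment of the coactivator SRC1 to each isoform with time-resolved FRET. LXRβ potency tends to be the better guide to ABCA1 potency. Take efficacy from cells, since full recruitment can accompany partial induction. Corepressor assays alone cannot give direction, because SR9238 displaces corepressors as agonists do yet suppresses transcription.
4. Retest non-recruiters against an agonist, such as 3 µM 24-hydroxycholesterol, to reveal antagonism.
5. Check viability, and confirm any reporter result against endogenous transcripts.

Interpret the groups cautiously. A value below vehicle does not prove inverse agonism, since a compound may be antagonising endogenous sterols, even in stripped serum. Before crediting LXR, remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR. Other promoters and animals require fresh checks, and hepatic lipogenesis needs its own assay.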